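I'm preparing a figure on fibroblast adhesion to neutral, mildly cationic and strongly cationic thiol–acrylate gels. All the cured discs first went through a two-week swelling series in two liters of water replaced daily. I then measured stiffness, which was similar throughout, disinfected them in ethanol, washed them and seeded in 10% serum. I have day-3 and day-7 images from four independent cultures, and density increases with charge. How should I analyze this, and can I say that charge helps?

Yes, provided the statistics bear out the trend. The benefit of charge can be inflated when gels go from casting to culture with only a brief rinse, probably because residues hold back cells on neutral gels while strong charge compensates. Your finished discs spent two weeks in a large volume of regularly replaced water, which already amounts to thorough extraction. You also measured stiffness afterward. The usual analysis is appropriate, with no extra purification group.

1. Calculate live cells per square millimeter, then average fields and discs to get one value per formulation, day and culture.
2. Compare formulations at each time by ANOVA, blocking by culture, and adjust the comparisons against neutral for multiple testing.
3. Plot the individual culture values and give cationic-to-neutral density ratios with confidence intervals.
4. Show spread area and circularity (4π × area/perimeter²), since cell number and spreading can differ.

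Describe the water changes in your methods, and state the conclusion for these fibroblasts on these gels in 10% serum.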